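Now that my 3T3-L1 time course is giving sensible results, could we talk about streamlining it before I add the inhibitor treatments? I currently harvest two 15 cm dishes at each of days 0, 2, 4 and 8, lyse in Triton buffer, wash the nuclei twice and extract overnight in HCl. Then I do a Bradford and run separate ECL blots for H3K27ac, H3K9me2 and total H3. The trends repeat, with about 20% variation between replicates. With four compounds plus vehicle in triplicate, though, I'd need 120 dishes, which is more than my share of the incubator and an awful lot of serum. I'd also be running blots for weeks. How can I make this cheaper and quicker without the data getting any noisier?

Move to 6-well plates and multiplex the blots. One confluent well should give several micrograms of histone, and you only need 0.5 to 1 µg per lane. Your 60 samples then fit in ten plates, or eight if treatment starts at day 0 and the groups share a baseline. At 2 mL per well, you'll use about a twentieth of the serum.

Lyse in the well with Triton buffer containing 5 mM butyrate, wash the nuclei once, and extract in 50 µL of 0.2 N HCl. Freeze the nuclear pellets so you can extract each replicate together.

Drop the Bradford and detect each rabbit mark antibody alongside mouse total H3 with fluorescent secondaries. Normalising within the lane often reduces noise. Run a dilution series first to find the linear range, then include a pooled reference on every gel. With 26-well gels, that's six blots in total. If you only have ECL, keep parallel H3 blots loaded from the same tubes.

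Direct lysis in SDS buffer with sonication is quicker still, though day 8 lipid can smear the lanes.

Before committing, take one vehicle plate to day 8 and check that your trends hold, since differentiation can shift with format. Feed gently down the wall, because the monolayers peel easily.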